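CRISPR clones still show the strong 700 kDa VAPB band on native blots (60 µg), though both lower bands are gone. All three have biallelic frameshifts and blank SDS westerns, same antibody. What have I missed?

Most likely your knockouts are fine and the 700 kDa band is background, perhaps cross-reactivity with an abundant complex. Native gels present different epitopes, so a clean SDS western doesn't guarantee specificity there. The two lower bands are your real VAPB.

- The quickest check is to run parental and knockout lysates side by side on a native gel, and blot with your antibody and one against a different VAPB epitope. Include a secondary-only strip and try 15 to 20 µg, since heavy loading encourages nonspecific binding, though fading alone doesn't prove a band is background.
- Native VAPA is another candidate because it is closely related, so see whether VAPA siRNA removes the band.
- Residual truncated VAPB is unlikely across three clones, but if a second antibody detects the band, check a gel slice by mass spectrometry.

If the band is equally strong in parental cells, mark it as nonspecific and quantify only the lower two, each as a fraction of their sum within the lane.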